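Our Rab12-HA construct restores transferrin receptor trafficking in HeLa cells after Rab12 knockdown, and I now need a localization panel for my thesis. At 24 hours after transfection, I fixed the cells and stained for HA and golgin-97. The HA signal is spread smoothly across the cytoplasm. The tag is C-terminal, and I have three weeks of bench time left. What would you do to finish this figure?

Most people would reclone with HA at the N-terminus. That is the safer design for a C-terminally prenylated protein, but it leaves the same problem: either construct produces enough soluble Rab12 to cover the Golgi signal after direct fixation. Try emptying the cytosol first, using your existing plasmid.

Prepare ice-cold 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. Wash the unfixed cells twice with it, then treat them with 40 µg/mL digitonin in the same solution for 5 minutes on ice. Follow with one wash, 5 minutes in fivefold-strength buffer and a final normal-strength wash. Only then should you fix and stain.

This has not held up in every laboratory, so include directly fixed and untransfected cells. Look for transfection-dependent HA staining that emerges on a normally shaped golgin-97 compartment. If all signal goes, use normal-strength buffer throughout. Label the panel as extraction-resistant Rab12, and do not take Golgi staining as proof of normal prenylation.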